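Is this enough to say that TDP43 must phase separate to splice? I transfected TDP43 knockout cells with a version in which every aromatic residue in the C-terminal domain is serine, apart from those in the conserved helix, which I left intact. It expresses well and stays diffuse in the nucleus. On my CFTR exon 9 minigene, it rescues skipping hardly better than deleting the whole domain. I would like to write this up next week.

Not yet. Sparing the helix does not protect splicing. You also removed the two flanking tryptophans, which support exon skipping even though droplets form without them, so your failed rescue is ambiguous.

Change only the phenylalanines in the C-terminal disordered segments to serine, keeping the tryptophans, tyrosine and helix. Confirm loss of condensation, then compare skipping with wild type at matched expression. Expect most activity to remain. One noncondensing mutant that works argues against a requirement for condensation, however badly broader mutants fail, so use the smallest substitution that stops droplets.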